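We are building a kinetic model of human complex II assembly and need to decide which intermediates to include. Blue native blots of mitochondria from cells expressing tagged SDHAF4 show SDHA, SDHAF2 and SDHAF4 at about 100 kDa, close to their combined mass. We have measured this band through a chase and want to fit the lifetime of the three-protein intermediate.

SDHAF4 is small and disordered, which changes what that band can mean. Mobility reflects shape as well as mass, so SDHAF4 can slow its complexes to about 150 kDa. It also self-associates, placing an oligomer near 100 kDa. A blot superimposes whatever travels together, so your curve probably follows SDHA–SDHAF2, perhaps with free SDHA, plus independent SDHAF4 oligomers.

It follows that each modeled species needs a measured position. Reconstitute SDHA with each factor and with both, verify the compositions, and keep them at 4 °C. Run them beside your extract and dilutions of each protein alone, then blot entire lanes for all three. Fit the ternary lifetime only from signal that matches its standard and tracks co-immunoprecipitation, using SDHAF2 to distinguish it from SDHA–SDHAF4.

If you extend the model to membrane-bound intermediates, detergent and lipid also affect mobility. Match both, or spike standards into extract, before dropping a species. Laboratories disagree on these positions, with some placing all three SDHA complexes below 100 kDa, so establish them on your gels before fitting.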